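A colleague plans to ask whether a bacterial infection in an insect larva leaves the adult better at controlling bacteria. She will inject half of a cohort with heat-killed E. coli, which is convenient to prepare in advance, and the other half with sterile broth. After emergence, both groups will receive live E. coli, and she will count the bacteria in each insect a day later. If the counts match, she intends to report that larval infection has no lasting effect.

Matching counts would not support that report, because none of her larvae would have been infected. The substitution matters greatly in the mosquito Anopheles gambiae. Injecting its larvae with live E. coli lowers bacterial loads after an adult challenge by roughly 60–80% compared with leaving them untreated, whereas heat-killed E. coli does almost nothing. Her design could therefore miss a large effect.

That failure is known for one mosquito colony and one dose of cells heated at 95°C for 10 minutes, so her own insect and preparation need a direct comparison. She should divide a single larval cohort among live culture, the same culture killed, sterile broth and no treatment. She can then challenge the adults as planned and compare their 24-hour loads within each sex. Killed cells are an acceptable substitute if both preparations lower loads to a similar degree relative to broth.

Since live bacteria can survive into the adult, she should describe a reduction as immune activation across life stages. I would approve the plan with live E. coli as the main treatment and the heated cells as a comparison.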